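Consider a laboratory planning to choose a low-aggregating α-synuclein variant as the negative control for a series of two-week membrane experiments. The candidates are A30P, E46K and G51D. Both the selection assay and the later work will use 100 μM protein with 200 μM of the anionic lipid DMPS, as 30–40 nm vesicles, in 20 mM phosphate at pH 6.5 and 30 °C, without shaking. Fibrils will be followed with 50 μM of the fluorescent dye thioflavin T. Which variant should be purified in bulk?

Most people would run the candidates for a few days, wait until wild type had clearly leveled off and choose the flattest trace. That approach makes G51D look ideal. In this system, however, G51D remains flat for only about a week, and E46K moves through temporary plateaus. Both are below wild type at 100 hours and roughly 50 or more times above it at 400. Either would aggregate during the experiments it was meant to control. A30P is still below wild type at 400 hours, a distinction that a short screen cannot reveal.

The selection should proceed as follows.

1. Load wild type and all three candidates on one foil-sealed nonbinding plate with 0.01% sodium azide, in triplicate, both with and without vesicles. E46K and G51D supply the positive controls for late aggregation.

2. Confirm that the detector can accommodate a very large increase, because saturation produces an artificial plateau. A sensible first setting to try puts the wild-type plateau below 1% of the range.

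3. Measure every 20 minutes for 400 hours, and compare the candidates at 40, 100, 200 and 400 hours. This step matters most, since halving the run loses about nine-tenths of the E46K and G51D signals.

4. Examine late-rising wells for volume loss, protein damage and fibrils. Correct any fault and repeat, or confirm a sound result with an independent preparation. If no well rises late, the controls have failed, and the assay needs troubleshooting before any choice is made.

5. Measure the remaining soluble protein for each candidate. Differences in brightness may partly reflect how the dye binds, and a negative control must be chosen on how little protein aggregates.

6. If the later work depends on structure, record an initial circular dichroism spectrum, followed by spectra and electron micrographs at 200, 400 and 600 hours.

A30P is the leading candidate on fluorescence. Purify it in bulk once the soluble-protein measurement confirms low conversion at 400 hours.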